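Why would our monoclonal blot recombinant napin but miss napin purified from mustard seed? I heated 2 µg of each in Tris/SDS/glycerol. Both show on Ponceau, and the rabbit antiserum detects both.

My best bet is the lack of reducing agent in your sample buffer. A monoclonal can miss a non-reduced natural protein entirely while detecting even a well-folded recombinant, so your recombinant doesn't validate the conditions for seed material. Seed napin is a compact protein with four disulfides that survive heating in SDS and may hide the epitope, though the mechanism is uncertain. The antiserum sees enough different epitopes to detect either.

Some monoclonals need intact disulfides, so run both proteins with and without fresh 100 mM DTT, heated at 95 °C for five minutes, leaving an empty lane between treatments. Reduced seed napin separates into chains of roughly 9 and 4 kDa, so use a Tricine gel, a 0.2 µm membrane and a short transfer, and check retention with Ponceau. If DTT restores the signal, keep it in your buffer.

If the seed lane stays blank, there are two other good candidates:

- The epitope may be absent from mature napin. Seeds remove terminal and linker peptides that a recombinant precursor can retain, or the antibody may recognise your tag. Check the immunogen, and include an unrelated protein with the same tag on that gel.
- The monoclonal may be isoform specific. Seed napin is a mixture in which your cloned variant could be scarce, which mass spectrometry can check.

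In either case, use the rabbit antiserum for seed material, or choose a monoclonal raised against the natural protein.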